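A fermentation scientist would naturally assume that two yeast cultures at steady state are interchangeable. Yet protein-producing yeast kept longer in slow continuous culture can need more sugar for upkeep, and survive less well, once it is shifted to near-zero growth. Nobody knows why. The general point is that time spent waiting can change how living material performs afterwards.

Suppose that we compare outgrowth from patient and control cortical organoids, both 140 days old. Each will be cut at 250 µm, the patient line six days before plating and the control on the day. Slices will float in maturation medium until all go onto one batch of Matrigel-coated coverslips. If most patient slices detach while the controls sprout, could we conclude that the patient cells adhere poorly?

The groups meet the same test after unequal waits, and a shared test does not undo what cells have become beforehand. Floating corresponds to the yeast's holding period, and plating to the shift in growth. Because only the patient slices wait, any harm from waiting will look like an effect of disease.

The yeast cannot tell us what will change in a slice. That is known from qualitative experience with organoids: slices floated for even a few days can fail to attach to coated glass, possibly because the cut face heals. The conclusion would therefore be unsafe.

Matching the waits is not enough, since both lines might then detach. Keep both intact until plating day, section them in one session, and plate after 1–3 hours of recovery. Accept the core necrosis that develops meanwhile, because the dead centre tends to fall out and leave a living ring that attaches and sprouts.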